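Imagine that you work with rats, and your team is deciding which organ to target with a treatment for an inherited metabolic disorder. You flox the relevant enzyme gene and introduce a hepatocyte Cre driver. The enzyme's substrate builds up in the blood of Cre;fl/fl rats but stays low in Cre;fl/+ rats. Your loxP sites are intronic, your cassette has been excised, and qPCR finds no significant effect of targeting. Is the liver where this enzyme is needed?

You cannot tell yet. Your sick rats carry two modified copies in kidney, gut, muscle and everywhere else, while your controls have an untouched copy in all those places. Should the modification itself disable the gene, substrate will accumulate whether Cre does anything or not.

And it can disable the gene almost completely. Introns may carry instructions for expression and splicing, which taking out a cassette does not necessarily restore. Your qPCR shows that a small stretch of RNA exists, and that RNA may never yield enzyme. We have little basis for saying how common this is, so you test your own line.

Start by mating heterozygotes with no Cre. A quarter of the offspring should be homozygous. If you wean far fewer, genotype embryos to see whether they are being lost.

Next comes the comparison that matters most. Measure the substrate at one age in four groups: wild type, Cre;fl/+, fl/fl without Cre, and Cre;fl/fl. Watch that third group, because it reveals what the allele does unaided.

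Then take adjacent liver sections, before any tissue is lost to disease, and detect transcript on one and protein on the other. Make sure your antibody isn't seeing a related enzyme. Message without protein in the third group points to a defective allele. If the message vanishes once Cre is added, you have confirmed recombination, but you have not shown that it caused the illness.

Finally, inspect that group's other organs for defects known from complete knockouts. Finding them suggests widespread failure.

Now interpret. Healthy Cre-free homozygotes with normal protein let you place a requirement in the recombined cells, which you map with a reporter. Mildly affected ones mean you disclose a hypomorphic background and attribute only the worsening to deletion. Equally sick ones give you a useful general deficiency model, but identifying the organ will take a better allele or liver-specific rescue.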